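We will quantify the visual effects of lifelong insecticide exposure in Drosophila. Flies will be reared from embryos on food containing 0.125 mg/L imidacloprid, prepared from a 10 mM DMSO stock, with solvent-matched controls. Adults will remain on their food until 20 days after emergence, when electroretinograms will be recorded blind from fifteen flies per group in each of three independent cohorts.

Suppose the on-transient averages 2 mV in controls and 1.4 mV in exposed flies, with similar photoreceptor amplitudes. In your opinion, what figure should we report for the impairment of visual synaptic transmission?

Let's start with what the electroretinogram relies on. It was worked out in otherwise healthy adult flies, where the sustained component reflects photoreceptor depolarization and the on-transient reflects the response of lamina neurons to the histamine those photoreceptors release. To read a smaller transient as a change at or just beyond that synapse, we need comparable photoreceptor drive and a comparable electrical path through the head.

Could our exposed flies lack those properties because they are stunted or generally sick? Our dose is about 0.5 µM, with only about 0.005% DMSO, which is matched in the controls. Lifelong exposure could have some effect on growth or survival, so we should note emergence and deaths. But to explain this result, poor condition would have to remove nearly a third of the transient while sparing the energetically demanding photoreceptor response. Smaller eyes, poorer electrical contact or general decline would usually affect both components. With similar photoreceptor amplitudes, sickness is an unlikely main explanation.

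Next, does the transient scale directly with synaptic strength? It is a summed field potential, shaped by release, postsynaptic responsiveness and circuit feedback, and it need not be linear in any of them. Imidacloprid acts on nicotinic receptors, so its effect on this histaminergic connection could well be indirect. That limits what we can say about mechanism, but the transient remains the standard functional measure of transmission to the lamina.

So we take the 0.6 mV difference, divide by the control value of 2 mV, and report a 30% reduction in on-transient amplitude with preserved photoreceptor responses, indicating impaired transmission from photoreceptors to the lamina. We give both means and a confidence interval that accounts for the three cohorts. The figure applies to 20-day-old flies under continuous exposure, and we should not restate it as 30% less transmitter release or 30% worse vision.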